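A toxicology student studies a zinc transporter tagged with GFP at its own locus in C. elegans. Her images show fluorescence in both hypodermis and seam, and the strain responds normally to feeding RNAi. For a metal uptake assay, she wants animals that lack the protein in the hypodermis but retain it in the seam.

**What would a hasty prediction get wrong?** It would assume that systemic RNAi must silence both tissues. A hypodermal hairpin can leave seam GFP visibly undiminished.

**What should she build?** She should express an intron-spaced GFP hairpin from dpy-7syn1 in her present strain. Native dpy-7 is weakly active in dividing seam cells.

**How should she confirm sparing?** Evidence is sparse and findings vary among labs, so she should image both tissues at exposures fixed on non-carrier siblings. If the seam dims, recovery in sid-1 mutants would indicate transport.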